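Dear student,

An exercise physiologist would naturally assume that matching shallow and deep near-infrared readings both describe muscle. Yet both light paths cross fat, which probably mutes the fall in oxygenation in each, even in lean athletes.

A geneticist feels equally reassured when an antibody stains exactly the cells that a fluorescent reporter marks. But if the reporter retains a scrap of native protein, the antibody may bind the reporter itself. In both cases, one flaw reaches both measurements.

Now to your plan.

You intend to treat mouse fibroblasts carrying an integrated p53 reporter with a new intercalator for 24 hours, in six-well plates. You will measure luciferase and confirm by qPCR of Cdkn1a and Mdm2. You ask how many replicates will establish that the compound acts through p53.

Your measurements also share a route, and replication cannot remove an error that enters there. Chromatin is your layer of fat. Like the antibody, qPCR could agree for the wrong reason, although here both signals would be real and only the credit given to p53 mistaken.

In human cells, intercalators that destabilize nucleosomes, including doxorubicin, can activate integrated reporters without p53, probably by opening promoters. At least one induces native targets too, so agreement cannot establish p53 activation. Laboratories report mixed results, and in mouse cells this is a suspicion to check.

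Divide your replicates between wild-type and matched p53-knockout cells. Include etoposide, which damages DNA without evicting histones and should activate the reporter only in the wild type. Run both assays, and claim dependence on p53 only if the knockout abolishes induction.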